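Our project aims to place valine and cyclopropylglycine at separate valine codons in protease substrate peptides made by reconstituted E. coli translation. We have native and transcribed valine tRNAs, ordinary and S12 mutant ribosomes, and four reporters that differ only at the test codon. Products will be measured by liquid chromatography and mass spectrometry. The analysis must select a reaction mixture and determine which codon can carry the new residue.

The primary condition will contain only transcribed valine tRNAs, with hyperaccurate ribosomes. Exchanging just the broad wobble reader would save work, but the remaining native species could outcompete transcripts at their own codons. Ribosome accuracy is an incomplete safeguard, since it suppresses anticodon G opposite a third-position A while still permitting C there.

Each tRNA will carry a distinct valine isotopologue, with equal charged abundance confirmed by derivatization, nuclease P1 digestion and mass spectrometry. Reactions will use about 5 µM of each for 30 minutes at 37 °C, without free valine or valyl-tRNA synthetase.

We will correct natural isotope overlap for products within four daltons, then report each intensity as a fraction of the competitors' total. Both the leading reader and its strongest rival will be listed, especially for the A-ending codon, because a valine codon may remain appreciably shared.

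Assignments will follow dominance and be confirmed by product mass on a combined template, then again with cyclopropylglycine. Hybrid mixtures are poorly characterized, so none will be adopted without its own competition data.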